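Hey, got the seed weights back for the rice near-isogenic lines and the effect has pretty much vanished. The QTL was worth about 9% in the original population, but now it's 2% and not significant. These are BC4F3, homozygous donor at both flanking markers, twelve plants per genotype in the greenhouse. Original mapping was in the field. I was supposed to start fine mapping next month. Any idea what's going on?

My best bet is that the original 9% was an overestimate, as newly detected QTL effects often are, and that twelve greenhouse plants can't resolve what remains. Check the confidence interval on your 2%. If it reaches 5 or 6%, a useful effect is still quite possible.

Next likeliest is dependence on environment, since pots change tillering, seed set and grain filling. Measure length and width on the grain you have, and reweigh only filled grains at equal moisture. Dimensions are usually more stable than weight, so a clear difference could also give you a better fine mapping trait.

The other possibilities are genetic. The gene may lie outside your flanking markers and have been lost during backcrossing, or it may need another donor locus. Run six to ten markers across and beyond the original support interval, and return to an earlier backcross if the segment falls short. Test for interactions in the original data, and if one appears, cross in the partner region.

The deciding experiment is a field trial against recurrent allele siblings, ideally at the original site, with about six randomized blocks. Make the fine mapping crosses and bank seed meanwhile, but postpone the large recombinant screen. If the field also gives 2%, I'd choose another QTL.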